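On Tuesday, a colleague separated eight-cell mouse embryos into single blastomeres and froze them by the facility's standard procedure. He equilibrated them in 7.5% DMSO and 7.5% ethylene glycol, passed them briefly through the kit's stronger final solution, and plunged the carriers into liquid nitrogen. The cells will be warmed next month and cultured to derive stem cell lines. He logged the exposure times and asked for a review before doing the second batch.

The procedure suits its purpose, and he can repeat it for the second batch.

Giving an embryo-strength solution to single blastomeres becomes a problem for image quality when the cells are frozen on grids for electron tomography. There, surplus cryoprotectant makes proteins harder to distinguish from solvent and so harder to align. One then works down to the least that vitrifies, which for these cells is 2.33% of each compound, since 1.75% leaves some crystalline ice.

His cells, however, are going back into culture. Nobody will image them frozen, so there is no contrast to protect. The low dose also applies to blotted grids cooled in ethane, and says nothing about surviving storage and warming. Diluting his solutions to that level would invite lethal ice formation.

He should keep the kit's concentrations and timings, store the carriers under liquid nitrogen, and use the matching warming solutions. Recording survival and resumed division after warming is the appropriate quality check, as for any banked batch.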